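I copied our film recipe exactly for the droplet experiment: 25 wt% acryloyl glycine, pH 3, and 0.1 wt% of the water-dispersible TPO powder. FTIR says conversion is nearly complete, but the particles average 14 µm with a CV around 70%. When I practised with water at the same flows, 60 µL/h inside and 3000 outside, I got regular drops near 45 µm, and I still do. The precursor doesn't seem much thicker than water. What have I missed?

My best bet is the surfactant in the TPO powder. Water-dispersible grades are typically only 5–10% TPO, with the rest largely surfactant, so check your data sheet. That hardly matters in a film, but even 0.1 wt% powder can lower interfacial tension enough to turn dripping into jetting or tip streaming, especially at your 50:1 flow ratio.

With the lamp off, watch the junction while running the full precursor, then the precursor without TPO:

- If only the full precursor gives a thread or fine spray, cut the powder to 0.001 wt%. Disperse 10 mg in 10 g water and use 10 mg of this stock per gram of precursor. Keep the monomer at 25 wt%, where it needs very little initiator, and allow about 20 minutes of UV (roughly 1 mL of illuminated tubing at your flows).
- If both misbehave, the monomer or acidity is altering the interface or wetting. Reduce the oil towards 1000 µL/h until dripping returns, and renew the hydrophobic coating if the stream clings.
- If both drip regularly, the fines arise later. TPO is oil soluble and your monomer is mostly uncharged at pH 3, so some polymerisation could occur in the oil. LAP should help here.

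The minimum loading depends on your lamp and oxygen ingress, so recheck FTIR and lengthen exposure before adding powder. If jetting persists, lower the oil flow and accept larger drops. Surfactant-free fallbacks are 0.5 wt% Irgacure 2959, which needs longer exposure at 365 nm, or 0.1 wt% LAP at 365–405 nm, checking that it stays dissolved at pH 3. Screen either downward in films, since excess initiator can impair gelation.

Photograph the same sample before and after curing, since FTIR conversion says nothing about how the drops formed.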